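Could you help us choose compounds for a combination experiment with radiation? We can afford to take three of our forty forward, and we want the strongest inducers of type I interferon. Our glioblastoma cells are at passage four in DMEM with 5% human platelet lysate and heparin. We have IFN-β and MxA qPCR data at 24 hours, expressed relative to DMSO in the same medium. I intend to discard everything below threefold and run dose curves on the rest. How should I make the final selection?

Hold off on discarding anything. Human platelet lysate (hPL) can itself activate IRF3, IFN-β and MxA in glioblastoma cells, so your DMSO wells may already be stimulated. With baseline B and added signal S, fold change is 1 + S/B. A fivefold higher baseline would turn a sixfold inducer into a twofold one, below your cutoff. Priming might also exaggerate other responses. The evidence is narrow, so check your own line.

1. Split early stock into hPL, 10% fetal bovine serum (FBS), and FBS plus heparin. Allow two or three passages initially. Lowering hPL to 2.5% does not remove the signalling.
2. Compare unstimulated cells at equal density at 24 hours, using three independent cultures. Blot phospho-STAT1, total STAT1 and a loading control. Calculate IFN-β and MxA as 2^(−ΔΔCt), all against the FBS vehicle.
3. Confirm that the FBS baseline is low and stable, and that added interferon and transfected poly(I:C) give clear responses.
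4. Retest all forty in one FBS lot, then choose your three from dose curves in that medium.

If baselines are equally low and responses similar in both media, your existing shortlist is reasonable.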